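Read hastily, an antibody's failure against HIV with a patched sugar coat proves that it recognised the bare spot. However, the patching mutation at position 289 also obstructs antibodies that bind next door. Only the pattern across several different mutations tells the two groups apart.

In general, one alteration cannot tell you which of its consequences mattered.

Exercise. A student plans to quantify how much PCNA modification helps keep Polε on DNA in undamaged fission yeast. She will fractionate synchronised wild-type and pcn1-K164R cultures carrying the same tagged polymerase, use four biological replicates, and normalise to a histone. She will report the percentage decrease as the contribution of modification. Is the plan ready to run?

Solution. Her estimate depends on a lone mutant whose remaining functions are untested. Activities housed in the same structure can fail together, enlarging the apparent role of whichever was targeted. Modification is her bare spot, and PCNA's basic activity lies next door. She could report a substantial contribution where there is none, so she needs more strains.

K164R can reduce bound Polε even though deleting the ubiquitin ligase Rad18 or the SUMO ligase Pli1 does not. Its slow bulk replication is also largely absent from rad18Δ. The substitution probably compromises PCNA itself.

Because this is not seen consistently across labs, she should test rad18Δ, pli1Δ and rad18Δ K164R alongside her pair. A decrease confined to strains carrying K164R should be reported as an allele effect. To study ubiquitylation itself, she should blot her rad18Δ fractions for PCNA, expecting less on chromatin in late S phase.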